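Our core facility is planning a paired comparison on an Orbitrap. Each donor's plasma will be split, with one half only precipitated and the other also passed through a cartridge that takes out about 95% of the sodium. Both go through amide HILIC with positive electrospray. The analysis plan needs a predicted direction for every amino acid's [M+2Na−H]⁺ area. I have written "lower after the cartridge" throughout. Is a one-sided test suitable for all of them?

Best answer: No, because several areas may rise. Sodium supplies the adduct but also suppresses ionization, and for polar amino acids eluting after it, suppression is probably the tighter limit. More total ions can then outweigh a smaller share carrying sodium. Extract m/z 226.95, a sodium formate cluster, from a precipitated sample to find the band. Predict "higher" for polar amino acids behind its peak, and reserve "lower" for the earliest, least polar ones, such as phenylalanine and tryptophan. This pattern has little supporting evidence, so test absolute areas in both directions.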